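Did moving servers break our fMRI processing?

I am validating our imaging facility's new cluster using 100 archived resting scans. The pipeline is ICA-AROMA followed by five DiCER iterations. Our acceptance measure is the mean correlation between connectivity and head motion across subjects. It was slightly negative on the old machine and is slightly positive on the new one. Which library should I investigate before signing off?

You have a randomly initialized ICA feeding DiCER, which magnifies its fluctuations. Even with 100 subjects, that can flip your measure's sign on the same computer, so one result per machine cannot establish a fault.

On each machine, launch about ten differently seeded, uncached runs of the entire cohort, from ICA through connectivity, refitting tissue and DiCER regressors every time. Score each separately and record each machine's mean and range. Start investigating libraries if the means differ well beyond their standard errors, each being the standard deviation across runs divided by √10.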